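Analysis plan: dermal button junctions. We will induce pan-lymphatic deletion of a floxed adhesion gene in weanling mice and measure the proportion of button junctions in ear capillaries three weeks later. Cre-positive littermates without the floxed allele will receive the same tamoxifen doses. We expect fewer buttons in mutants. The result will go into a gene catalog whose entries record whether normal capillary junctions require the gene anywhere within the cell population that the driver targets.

Capillary scores from such mice reflect gene loss throughout the targeted population, including any effects passed between vessel segments. That matters when a study assigns the requirement to capillary cells themselves. In juvenile ear skin, Efnb2 deletion with a driver that normally spares capillaries still disorganizes their buttons, probably through collector damage.

Our catalog, however, asks only whether the gene is needed anywhere among the targeted cells. A defect originating in capillaries and one passed on from collectors would produce the same correct entry. The standard comparison therefore answers the question, and a second driver is unnecessary.

We will confirm deletion, stain for VE-cadherin and LYVE1, and sample blind-ended capillaries from matching ear regions. An observer will score coded images, and we will compare genotypes using one mean button proportion per mouse. If mutants show a clear reduction, we will record that normal capillary junctions require the gene within the targeted population.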